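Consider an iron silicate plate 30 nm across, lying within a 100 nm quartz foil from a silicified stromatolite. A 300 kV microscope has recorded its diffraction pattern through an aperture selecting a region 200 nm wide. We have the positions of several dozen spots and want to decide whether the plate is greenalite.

Irradiate the selected region until its quartz becomes amorphous, then record again.

The plate occupies at most about (30/200)² × (30/100) of the volume, under 1%, so quartz dominates. Successive scattering adds reciprocal lattice vectors, producing spots at g(plate) ± g(quartz) that survive subtraction of g(quartz). Destroying the quartz lattice eliminates every term containing g(quartz), leaving g(plate) and a halo near 4 Å.

This works because quartz disorders first, an empirical observation worth checking on a spare grain. Viewed edge-on, surviving greenalite shows 7.2 Å basal planes plus its distinguishing superlattice near 23 Å.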